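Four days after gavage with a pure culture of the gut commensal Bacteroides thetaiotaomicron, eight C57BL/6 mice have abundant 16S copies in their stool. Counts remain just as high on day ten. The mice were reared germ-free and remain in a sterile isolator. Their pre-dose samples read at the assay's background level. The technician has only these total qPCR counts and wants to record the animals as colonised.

Rejecting these counts as uninformative would be a mistake. Total signal is the sum of background, native bacteria, passing inoculum and established newcomers. After antibiotics, native regrowth can restore that sum without any engraftment, so composition must be checked.

These mice began germ-free, which makes the native term zero. Inoculum that merely passes through is gone well before day ten. With routine isolator sterility maintained, established bacteria therefore equal total signal minus background.

Subtract the background, express copies per gram of stool, and record the mice with sustained high counts as colonised.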